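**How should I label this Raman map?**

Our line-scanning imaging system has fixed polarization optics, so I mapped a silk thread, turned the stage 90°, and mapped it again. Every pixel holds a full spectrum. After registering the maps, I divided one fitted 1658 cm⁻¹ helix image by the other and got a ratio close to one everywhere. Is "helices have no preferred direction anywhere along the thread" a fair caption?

**Best answer:** You need three more images first. A pixel can hold both α- and 3₁-helices, well aligned, with opposing amide I preferences that average away. Map P = (I∥ − I⊥)/(I∥ + I⊥) at 1266, 1241 and 1416 cm⁻¹, using jointly fitted heights. Write "consistent with random" only where those also vanish within tight errors. Wherever 1266 and 1416 remain polarized, infer alignment. Don't lean on 1241 by itself, as it includes sheet signal. Few data show how common such mixtures are, but solid-state ¹³C NMR can help check your material.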